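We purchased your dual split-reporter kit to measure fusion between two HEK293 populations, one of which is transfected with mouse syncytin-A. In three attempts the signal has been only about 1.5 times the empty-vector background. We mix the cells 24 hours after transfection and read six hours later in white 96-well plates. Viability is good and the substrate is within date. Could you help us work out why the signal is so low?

The most likely explanation is that too little fusion has occurred by six hours, either because contact time is short or because the target cells have too little receptor. Syncytin-A uses mouse Ly6e, so we suggest cotransfecting the targets with it and reading at 6, 16 and 24 hours, using separate wells. Mix 1:1 at about 50,000 cells per well so that they attach as a confluent layer, and detach them with EDTA, since trypsin can damage surface proteins.

The next possibility is weak syncytin-A expression. If it is in an IRES vector or carries a tag, try an untagged version in a plain CMV or CAG vector. Also look at the donor cells before mixing. If they have already formed large syncytia, expression is fine, and you should mix earlier, about 6 to 8 hours after transfection.

Two controls on the same plate will locate the problem. First, transfect both reporter halves into the same cells, which should give a signal far above background. Second, replace syncytin-A with a known fusogen, such as human syncytin-1. If both work, concentrate on syncytin-A and its receptor. If only the first works, check cell density and mixing. If empty-vector wells read well above untransfected cells, wash more thoroughly before mixing to remove leftover transfection complexes.

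If the first control fails despite good transfection, please send us the raw counts, reader settings and lot number so that we can investigate the reagents.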